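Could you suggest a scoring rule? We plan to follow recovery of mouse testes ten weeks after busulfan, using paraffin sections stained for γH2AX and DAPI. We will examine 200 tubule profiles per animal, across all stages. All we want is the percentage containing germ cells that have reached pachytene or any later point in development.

You will be reading a nuclear stain in cells where another structure presses against the nucleus. Label on such a neighbour can pass for nuclear label, which matters when the conclusion depends on which of the two is glowing. Anti-γH2AX may cross-react with the spermatid acrosome and so inflate damage estimates. This is unconfirmed and labs' results differ, so measuring breaks would call for an overlap check with an acrosome marker.

Your question, however, is only how far development has got. Any cell with an acrosome has already passed pachytene, so its tubule is positive wherever the fluorescence originates.

Score in the ordinary way, without masking. Count a profile as positive if it contains spermatocytes with γH2AX-bright sex bodies, or spermatids recognisable by their position and DAPI morphology. Divide by the profiles examined, and report one percentage per mouse.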